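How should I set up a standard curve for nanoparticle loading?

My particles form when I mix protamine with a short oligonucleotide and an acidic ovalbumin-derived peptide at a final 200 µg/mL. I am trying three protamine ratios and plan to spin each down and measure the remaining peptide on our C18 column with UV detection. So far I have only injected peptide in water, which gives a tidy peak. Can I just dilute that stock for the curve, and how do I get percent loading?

Put protamine in both your standards and your supernatants first. When it is low or missing, some acidic peptide can stick in the system and appear one injection later, particularly at high concentrations. Even ramping to 98% acetonitrile may fail to stop this. Standards that lose peptide give too shallow a curve, so you overestimate free peptide and underestimate loading.

1. Clear out the particles before adding anything, as extra protamine could shift binding. Start with two 2-hour spins at about 21,000 g and 4 °C, moving the liquid to a fresh tube in between.
2. Make four or more peptide levels in water, reaching 200 µg/mL, as independent duplicates.
3. Combine 10 µL of 1.5 mg/mL protamine with 190 µL of every standard and supernatant, including those with leftover protamine. This is the key step, and it adds 75 µg/mL to each vial.
4. Make sure nothing turns cloudy.
5. Run roughly 3.5–66.5% acetonitrile over 15 minutes with 0.075% TFA, reading at 215 nm. Verify that protamine and peptide are resolved, and inject standards at the start and finish.
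6. Build the curve from pre-spike concentrations, which cancels the dilution. Your loading (%) is 100 × (1 − C/200), where C is the supernatant concentration in µg/mL.

The fix has only qualitative backing from one peptide on one instrument, and its mechanism is unproven, so validate it. Run your top standard spiked and unspiked, with a protamine-only blank after each. You want next to no peptide in the blank following the spiked one. Peak area should also hold steady from 75 µg/mL up to your highest expected total protamine. If it keeps climbing, or carry-over remains, try a bigger spike. Check recovery of a known peptide addition to a real supernatant too.

Don't use a spike that coelutes or causes turbidity. For precipitation, try acidifying the standards and separated supernatants beforehand, then validate again.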